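Read hastily, lower heart attack mortality in one country's inpatient records means better care. But if that country bills emergency department deaths as outpatient visits, those deaths never enter its figures. Adding more years of records only makes the misleading gap more precise.

Repetition cannot repair a selection that treats groups differently.

Exercise.

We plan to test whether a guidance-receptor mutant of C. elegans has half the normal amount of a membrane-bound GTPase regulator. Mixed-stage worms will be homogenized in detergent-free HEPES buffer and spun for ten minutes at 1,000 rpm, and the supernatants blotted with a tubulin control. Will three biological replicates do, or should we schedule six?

Solution. Neither number answers the question yet. The supernatant is the inpatient register, and the pellet holds the unrecorded cases. If a quarter of the regulator pellets in controls and five-eighths in mutants, equal totals give a supernatant ratio of one half. Six replicates would confirm a false loss, and tubulin would not correct it.

Analysts can exclude same-day stays in every country, but an identical spin does not exclude an identical share. Even this gentle one fractionates worm homogenates, and can do so very differently between genotypes.

Spend the extra lanes on what is missing. Start with three independent preparations, each providing uncleared lysate boiled in SDS, supernatant, and pellet resuspended to the supernatant's volume. Load equal volumes and check that the fractions sum to the input. Then use the scatter among uncleared totals to decide whether you need more replicates.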